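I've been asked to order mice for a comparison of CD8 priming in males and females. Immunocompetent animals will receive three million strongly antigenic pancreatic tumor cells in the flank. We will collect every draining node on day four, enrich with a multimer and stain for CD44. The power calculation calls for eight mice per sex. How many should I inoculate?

These hosts can fight what we implant, and that usually makes me doubt the head count, since rejected grafts leave fewer specimens than animals. For established tumors I would consider 200 µg of intraperitoneal anti-CD8 once at inoculation, then allow about three weeks for the cells to recover and infiltrate.

But rejection only costs samples when a lasting tumor is required. Some of these grafts may well be headed for rejection, yet every mouse supplies a node on day four regardless. Depleting would erase the priming I am measuring. I'll inoculate eight per sex, leave their immunity intact and add no spares for failed tumors.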